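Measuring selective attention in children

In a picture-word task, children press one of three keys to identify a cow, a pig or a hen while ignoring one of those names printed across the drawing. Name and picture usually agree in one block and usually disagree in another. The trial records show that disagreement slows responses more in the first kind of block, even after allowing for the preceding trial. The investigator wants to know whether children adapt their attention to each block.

A printed name retrieves the response made at its last appearance, often too far back for previous-trial covariates to capture. Needing that response again saves time, which especially favours agreeing trials in mostly agreeing blocks.

Before exclusions, locate each name's latest earlier appearance within child and block. Code +0.5 if that response matches the one now required, and −0.5 otherwise. Add this predictor to a multilevel model of response times. If the congruency-by-block interaction disappears, retrieval suffices to explain it. Findings differ between laboratories, so compare both fits on your own data.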